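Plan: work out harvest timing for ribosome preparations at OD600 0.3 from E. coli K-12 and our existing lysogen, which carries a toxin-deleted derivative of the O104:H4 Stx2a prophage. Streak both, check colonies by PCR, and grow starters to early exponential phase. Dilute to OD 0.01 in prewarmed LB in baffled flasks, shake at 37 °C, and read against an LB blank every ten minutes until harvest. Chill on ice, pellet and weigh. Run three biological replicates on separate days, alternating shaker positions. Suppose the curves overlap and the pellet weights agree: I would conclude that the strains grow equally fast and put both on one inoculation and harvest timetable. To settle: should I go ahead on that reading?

Going from OD 0.01 to 0.3 takes about five doublings, or roughly two hours in warm LB, so readings every ten minutes should reveal any difference large enough to upset a timetable. Exponential starters and prewarmed medium minimise lag, and oxygen limitation is unlikely in baffled flasks at this density. Colony PCR covers a strain mix-up, and widespread prophage loss over so few generations is improbable.

Could matching curves and pellets still hide a difference? Both measurements mainly report biomass. An Stx prophage can induce spontaneously, and SOS activity or phage functions can delay division, so the lysogen might contain fewer, longer cells at the same OD. A small fraction might also lyse. Pellet weight would not expose either effect, so we could not claim equal division rates or viable counts from these data.

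But let's ask whether the decision depends on those things. We want to know when each flask reaches OD 0.3 in exponential growth with enough material for a ribosome preparation. Ribosome yield broadly follows biomass and its growth rate, however that mass is divided among cells. Lysis heavy enough to alter the timing would separate the curves, and we are supposing that they overlap on three days. Nothing in the plan, such as a DNA-damaging antibiotic, should provoke mass induction. The prophage might alter metabolism in minimal medium or at higher density, but we are measuring in the same medium and over the same range that we will use. Microscopy or colony counts would therefore be unlikely to change the schedule.

I would go ahead as planned and put both strains on one timetable, understanding equally fast to mean equal net biomass gain under these conditions. I am quite confident in that reading, because the differences that could remain hidden pose little risk to harvest timing.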